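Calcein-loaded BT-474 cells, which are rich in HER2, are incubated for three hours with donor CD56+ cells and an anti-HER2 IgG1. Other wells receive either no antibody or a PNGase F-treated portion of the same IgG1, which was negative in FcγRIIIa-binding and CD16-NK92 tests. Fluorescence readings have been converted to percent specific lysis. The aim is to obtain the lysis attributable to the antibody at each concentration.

At concentration c, write parent lysis as P(c) = B + A(c), where B is natural killing. Deglycosylated lysis is D(c) = B + R(c). Thus P − D = A − R, which recovers the antibody's contribution A only if residual activity R is zero.

Negative binding and NK92 tests cannot establish this, because primary cells can be far more sensitive. D may lie roughly 200-fold rightward yet reach about 40% of P by 1 µg/ml, although other systems may differ.

Therefore, measure B without antibody, titrate both preparations identically within each donor, and report P − B and D − B separately.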